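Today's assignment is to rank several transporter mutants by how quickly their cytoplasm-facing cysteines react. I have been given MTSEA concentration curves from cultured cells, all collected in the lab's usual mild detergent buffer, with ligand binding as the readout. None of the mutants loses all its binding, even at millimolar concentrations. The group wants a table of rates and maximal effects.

Fitting these curves now could just tell me how slowly MTSEA gets into cells. It is nominally permeant, but poor entry leaves protein unmodified and makes reactions look both weak and slow. My first job is therefore to vary detergent and MTSEA together, comparing every sample with cells given that detergent dose alone. I will adopt the smallest dose at which inhibition is maximal and specific membrane binding remains easy to measure. Only curves collected at that dose will supply the rates and effect sizes for my table.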